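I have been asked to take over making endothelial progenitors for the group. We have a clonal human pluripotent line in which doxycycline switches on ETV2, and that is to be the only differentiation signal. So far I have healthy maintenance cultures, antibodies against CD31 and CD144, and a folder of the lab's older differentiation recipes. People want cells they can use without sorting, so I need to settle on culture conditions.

The medium is my biggest decision. Our older mesoderm recipes use sparse cells in Advanced DMEM/F12, but with ETV2 alone that medium would convert only about a third of them. Even mTeSR would leave roughly a fifth unconverted. Insulin lowers purity, and Advanced DMEM/F12 contains it, although so does mTeSR, so it cannot be the whole explanation.

I will use plain DMEM/F12, with no serum, growth factors, ITS or standard B-27. Cell numbers fall in it, so I must start dense and expect to recover fewer than I plate.

I will seed about 2 million single cells per Matrigel-coated well of a six-well plate in mTeSR with 10 µM Y-27632. After 24 hours, once they are nearly confluent, I will rinse them and add the plain medium with 1 µg/mL doxycycline, renewing it daily. At 72 hours I expect over 95% CD31+CD144+ cells.

Few lines have been tried this way, so I will check ours at 1, 2 and 3 million per well in three independent runs.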